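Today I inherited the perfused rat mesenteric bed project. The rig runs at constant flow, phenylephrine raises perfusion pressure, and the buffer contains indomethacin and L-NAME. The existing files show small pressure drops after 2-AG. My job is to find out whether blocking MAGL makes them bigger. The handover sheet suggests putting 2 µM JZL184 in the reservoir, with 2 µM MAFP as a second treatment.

I should start at 300 nM JZL184 or 30 nM MAFP and perfuse for 40 minutes before giving 2-AG. My pressure signal depends on arterial tone, and higher concentrations can relax isolated mesenteric arteries without any added 2-AG. At 2 µM, I might count the inhibitor's own pressure drop as potentiation, or run out of pressure to lose. Turning up the phenylephrine would merely disguise that.

Will so little work? Both compounds attach covalently, so time compensates for dilution, although I cannot assume complete blockade.

Those ceilings are only rough guides from rings, and a whole bed could behave differently. My first runs will therefore compare inhibitor with vehicle in constricted beds for the full protocol, omitting 2-AG. If pressure sags more with inhibitor, I will cut its concentration.

Once pressure holds, I will calculate responses as 100 × (constricted pressure − current pressure)/(constricted pressure − basal pressure). I want both drugs to enhance 2-AG while leaving anandamide unaffected. Failing that, I will perfuse longer or measure hydrolysis before considering more inhibitor.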